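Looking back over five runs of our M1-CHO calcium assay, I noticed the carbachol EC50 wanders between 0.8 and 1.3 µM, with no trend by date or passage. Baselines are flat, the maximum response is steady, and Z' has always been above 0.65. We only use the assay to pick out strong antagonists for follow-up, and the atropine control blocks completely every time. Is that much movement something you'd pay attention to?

No, that's normal variation for a healthy assay. A range of 0.8 to 1.3 µM is only 1.6-fold, or about 0.2 log units, and agreement within two- to threefold between runs is generally acceptable for a cell-based EC50. Small differences in cell number, dye loading and dilutions easily account for it. With a steady maximum, Z' above 0.65 and complete atropine block, I'd carry on screening.

It won't change which strong antagonists you pick, either. Keep a fixed carbachol challenge near the EC80, which would be about 4 µM with a Hill slope of 1, or 2 µM with a slope of 2. In the first case, your whole EC50 range only moves that challenge between roughly 75% and 83% of maximum.

Keep logging the carbachol curve from each run, and take a closer look only if one of these happens:

1. The EC50 moves outside roughly 0.5 to 2 µM on consecutive runs, or climbs or falls steadily.
2. The maximum response declines consistently, or Z' drops below 0.5.
3. Atropine stops blocking completely.

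When you come to rank the hits, include a full atropine curve alongside them. Its IC50 gives you a reference for comparing potencies across days, which a single saturating concentration can't provide.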